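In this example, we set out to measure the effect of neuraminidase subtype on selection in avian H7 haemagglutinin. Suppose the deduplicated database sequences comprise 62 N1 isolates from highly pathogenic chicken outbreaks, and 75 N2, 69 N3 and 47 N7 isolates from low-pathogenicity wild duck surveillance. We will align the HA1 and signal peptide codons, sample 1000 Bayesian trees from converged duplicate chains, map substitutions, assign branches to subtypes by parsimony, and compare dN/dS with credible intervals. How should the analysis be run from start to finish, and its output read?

The region spans roughly 340 codons, accumulating perhaps three to six substitutions per lineage annually, so saturation within lineages is minor. Timescale matters more. Outbreak branches span months, leaving mildly deleterious changes unpurged, whereas duck lineages span years. The 62 N1 isolates may also represent only a few independent origins.

Above all, every N1 isolate is a highly pathogenic chicken virus and every other isolate is a low-pathogenicity duck virus. Host adaptation and dense outbreak sampling could plausibly double a duck dN/dS of roughly 0.1, matching or exceeding any likely neuraminidase effect. Sampling 1000 trees cannot separate these causes.

The analysis should therefore begin by tabulating subtype against host and pathotype, then adding low-pathogenicity wild duck H7N1 sequences or dropping N1 from the subtype test. Next, align codons, exclude cleavage-site insertions, check convergence, sample trees, map substitutions and assign branches, omitting ambiguous ones. Calculate dN/dS per subtype on each tree, and report credible intervals for pairwise differences within matched hosts and geographic lineages.

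As the data stand, N1 will probably show higher dN/dS, but this cannot be attributed to neuraminidase. Only the N2, N3 and N7 comparisons address subtype, and a difference is supported there if its interval excludes zero.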